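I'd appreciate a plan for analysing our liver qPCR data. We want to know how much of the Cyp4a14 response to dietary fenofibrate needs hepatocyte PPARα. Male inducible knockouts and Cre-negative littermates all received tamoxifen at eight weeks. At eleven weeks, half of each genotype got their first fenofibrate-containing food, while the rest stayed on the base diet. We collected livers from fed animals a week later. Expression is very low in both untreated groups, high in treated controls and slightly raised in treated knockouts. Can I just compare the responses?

Yes, you can. Inducible knockouts can mislead when a dietary ligand has switched the target on before the receptor is removed. Old expression may then persist for weeks and pass for receptor independence, so the ligand has to be withheld until after deletion. Your mice first ate fenofibrate three weeks after tamoxifen, which leaves no earlier drug response to carry over. The usual comparison applies.

1. Confirm Ppara deletion in each knockout liver with an assay specific to the floxed region. Some intact allele is expected in whole liver, because other cell types retain it.
2. Check amplification efficiency and make sure your reference genes are stable across all four groups.
3. Average technical replicates, subtract the reference Ct from the target Ct, and convert each mouse's result to a linear value using 2^(−ΔCt), provided efficiency is close to 100%.
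4. Plot the individual animals. Look over food intake and body weights too, since knockouts that ate less would have received less drug.
5. Within each genotype, subtract the untreated mean from the treated mean to obtain induction.
6. Calculate dependence as 1 − (knockout induction / control induction). Obtain a confidence interval by resampling mice within groups, or whole cages if cage effects matter.
7. Fit a model with genotype, diet and their interaction. On ΔCt values, the interaction tests whether the fold response differs between genotypes, so label it separately from the estimate above.

If those checks pass, read the pattern at face value: most of the Cyp4a14 induction by fenofibrate requires hepatocyte PPARα. The small rise in knockouts may come from hepatocytes that escaped recombination, so compare it with deletion efficiency before proposing another receptor. Word the conclusion in terms of induction, since you did not test what sustains an established response. You need no new cohort or change of feeding schedule.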